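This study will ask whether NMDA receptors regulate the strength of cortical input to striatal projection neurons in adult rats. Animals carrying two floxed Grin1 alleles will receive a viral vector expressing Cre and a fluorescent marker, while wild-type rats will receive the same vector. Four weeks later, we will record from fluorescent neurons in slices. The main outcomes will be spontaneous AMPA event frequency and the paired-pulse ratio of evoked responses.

Group assignment will depend on measured NMDA current. Fluorescence alone can mislead: in young Htr3A-Cre;Ai14;Grin1 flox/flox mice, roughly half of labeled CA1 neurogliaform cells retain NMDA/AMPA ratios above 1. Neither that fraction nor that cutoff can be assumed for these rats.

We will first calibrate with about 15 labeled neurons from several floxed animals, plus controls of matching age and cell type. Under blocked inhibition and constant stimulation, we will record peak AMPA current at −70 mV, followed by peak NMDA current at +50 mV in 5 μM DNQX. The lower limit of control NMDA/AMPA ratios will be our cutoff. Absolute NMDA currents will show whether low ratios reflect receptor loss or merely larger AMPA responses.

If nearly all labeled neurons in floxed rats lack NMDA current, we will pool them. If many overlap controls, we will classify every neuron and increase recordings accordingly. In that case, neurons below the cutoff will be compared separately with escapers, which could have partial loss, with unlabeled neighbors, and with wild-type neurons.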